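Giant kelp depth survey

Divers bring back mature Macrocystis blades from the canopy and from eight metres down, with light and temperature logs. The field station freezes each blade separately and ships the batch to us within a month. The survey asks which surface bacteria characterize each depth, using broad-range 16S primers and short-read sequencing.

Separate bacteria from the blade before lysing anything. These primers also copy chloroplast DNA, which even a gentle-looking swab releases by injuring surface cells.

1. Prepare 1.5–5 g of matching thawed pieces, excluding growth zones, so samples are comparable.
2. Loosen the biofilm in sterile phosphate-buffered saline containing the detergent–enzyme cleaner BFR Peroxyvir at 1%. Allow two hours on a 180 rpm shaker at 25 °C. Saline alone recovers few cells.
3. Sediment host debris at 300 × g for 15 minutes. Most free bacteria stay suspended.
4. Transfer the supernatant and harvest those bacteria at 10,000 × g and 4 °C for 10 minutes.
5. Start with the QIAamp Fast DNA Stool kit, accepting low concentrations. Kelp is rich in inhibitory alginate, so purity counts most. Bead-beating kits such as PowerSoil can also raise chloroplast carryover.
6. Run PCR neat, at 1:10 and at 1:100. Success only after dilution calls for more purification.
7. Validate on triplicates, sequencing blanks to expose contaminants. Support across species is limited, so check replicate agreement and look for roughly a tenth or less chloroplast reads.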